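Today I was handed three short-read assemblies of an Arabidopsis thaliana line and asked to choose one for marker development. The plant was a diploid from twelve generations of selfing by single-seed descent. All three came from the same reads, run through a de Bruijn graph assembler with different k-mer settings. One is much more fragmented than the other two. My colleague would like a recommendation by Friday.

A rushed choice could count alleles as extra sequence if this were an outbred plant with around 1% heterozygosity or more. Shattered assemblies of those can grow by half while losing real regions, and I would map reads back to look for depressed depth and heterozygosity.

But twelve generations of selfing leave almost no differing alleles to separate. Finding hardly any SNPs would be entirely normal here. I will make the usual comparison of N50, total length, BUSCO completeness, and contamination, then recommend the most contiguous assembly that is clean and complete.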